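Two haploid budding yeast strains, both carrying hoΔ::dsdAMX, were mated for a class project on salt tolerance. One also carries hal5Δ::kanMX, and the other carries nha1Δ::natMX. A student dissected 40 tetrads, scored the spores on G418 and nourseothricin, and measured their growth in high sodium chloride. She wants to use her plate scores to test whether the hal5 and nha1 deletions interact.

**1. When do plate scores put an interaction estimate at risk?**

They do so when a segregating deletion is assigned by growth on D-serine. That selection depends on nitrogen source and uptake, and dsdAMX calls can be wrong much more often than antibiotic calls, even when controls and ratios look normal. Misassigned spores blur the genotype classes, so such a locus needs PCR in every segregant.

**2. Does any genotype in this project depend on D-serine growth?**

No. Both parents have the same dsdAMX allele at HO, so every spore inherits it. The four classes being compared are defined entirely by kanMX and natMX, which can be scored on plates. Typing HO would change no assignment.

**3. How should she proceed?**

She should sort the spores by their antibiotic scores, with the ordinary PCR spot-check of about 30 spanning the classes. Unless that reveals errors, she can fit log growth rate against the two deletions and their product. The product term tests whether the double mutant departs from the multiplicative expectation.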